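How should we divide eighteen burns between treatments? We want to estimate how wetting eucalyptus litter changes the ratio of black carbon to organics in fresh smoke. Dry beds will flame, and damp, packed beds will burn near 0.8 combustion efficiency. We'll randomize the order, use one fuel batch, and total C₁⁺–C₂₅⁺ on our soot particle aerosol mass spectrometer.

Instrument drift needn't worry you much, given the random order. But your groups differ in how much alterable material they send into a harsh detection step. When processing can generate signal, the more susceptible group gains more. In one strand-specific stain of fly testes, for instance, strong acid fixative makes unlabelled chromosomes give signal as though labelled, probably by nicking their DNA.

Here the instrument's laser probably turns smoldering organics into char. Your damp beds could read about tenfold high, hiding much of the drop caused by wetting, however many burns you allot them.

First redefine black carbon as C₁⁺–C₄⁺ in both treatments, excluding C₅⁺, the main offender, and everything larger. Calibrate with that same set and divide by concurrent laser-on organics. Run three burns per treatment with thermal-optical filters, since support for this cutoff is still slim. Then allocate the remaining twelve according to each treatment's scatter in the four-ion ratio.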